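Can a negative control be too empty? Consider prime editing, where we install a stop codon and watch a reporter dim. The usual control sends the editor nowhere. But its nicking enzyme can dim the reporter just by being targeted there, and nobody knows why. We end up counting edits that never happened.

Now consider marrow cultures stained to identify blood lineages. Mast cells take up antibodies nonspecifically, probably through their granules. Against a tube lacking those antibodies, they look positive, and we count lineages that aren't there. Both controls discard a tool's side effects together with its specific action.

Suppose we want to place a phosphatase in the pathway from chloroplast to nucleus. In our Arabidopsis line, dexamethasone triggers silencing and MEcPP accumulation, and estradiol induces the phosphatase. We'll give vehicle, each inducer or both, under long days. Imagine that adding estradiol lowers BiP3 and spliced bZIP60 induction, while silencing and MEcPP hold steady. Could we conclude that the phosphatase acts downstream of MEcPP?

Look at what the comparison plants lack: the phosphatase, certainly, but also the tool that induces it. Estradiol's side effects, like those of the nickase or the antibody, will be read as specific. We could draw an inhibitor into a pathway where it has no place.

And estradiol can produce exactly this pattern in plants without the inducible construct: lower markers, with silencing and MEcPP intact. We needn't alter our tool, as the editors and cytometrists must. We simply give it to the parental silencing line. From the first experiment, before spending space on unstressed baselines, treat both lines with dexamethasone, with and without estradiol. Propose a downstream role only if the drop in the phosphatase line significantly exceeds the parent's.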